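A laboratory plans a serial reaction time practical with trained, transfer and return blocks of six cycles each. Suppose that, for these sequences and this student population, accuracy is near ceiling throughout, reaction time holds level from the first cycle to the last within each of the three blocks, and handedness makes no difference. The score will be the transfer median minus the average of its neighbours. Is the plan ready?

Trading accuracy for speed is the familiar concern, but accuracy stays near ceiling in every block. A subtler question arises whenever one figure covers successive phases, because weakly affected phases can dilute a strongly affected one. In sequence tasks, participants can start adapting within two or three transfer cycles and need a similar interval to readjust afterwards, which probably makes whole-block costs too small.

For that to happen, however, the cycles within a block must differ in speed. Here they are level. Late transfer trials carry the same cost as early ones, and the return block has no slow opening to inflate the baseline.

The plan is ready. Take each student's median correct reaction time over each entire block, average the two trained values, and subtract that from transfer. Using all six cycles estimates the same cost as a short window would, with greater precision.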